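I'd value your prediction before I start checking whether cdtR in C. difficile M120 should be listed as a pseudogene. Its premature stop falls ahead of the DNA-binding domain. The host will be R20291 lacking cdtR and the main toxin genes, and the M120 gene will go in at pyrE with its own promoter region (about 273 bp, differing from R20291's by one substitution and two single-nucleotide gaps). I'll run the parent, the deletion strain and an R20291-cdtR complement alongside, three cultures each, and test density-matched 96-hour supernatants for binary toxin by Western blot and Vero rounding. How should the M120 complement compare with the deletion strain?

A cell carrying the M120 gene will probably transcribe it, but its ribosomes will stop before making the DNA-binding domain. The remaining fragment cannot activate the binary toxin promoter, and the host has no intact CdtR for it to influence. Occasional readthrough is possible, but would need to supply a substantial amount of active regulator, which is unlikely.

The promoter differences could in principle silence the gene and disguise a functional product. Three small changes are unlikely to abolish transcription, however, and more or less transcript would still encode the same truncated protein.

By 96 hours the cells will be starved and some will have lysed, but the supernatant records toxin accumulated throughout growth. Degradation or lysis should affect the strains similarly, and the R20291 complement will show whether rescue remains detectable. Vero rounding requires proteolytically activated CDTb, so any trypsin treatment should be identical across samples.

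The M120 complement should therefore look like the deletion strain, with faint or undetectable binary toxin bands and little or no rounding, while the parent and R20291 complement are clearly positive. Any residual toxin shared with the deletion reflects basal expression. That result, together with the premature stop, would support listing M120 cdtR as a pseudogene.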